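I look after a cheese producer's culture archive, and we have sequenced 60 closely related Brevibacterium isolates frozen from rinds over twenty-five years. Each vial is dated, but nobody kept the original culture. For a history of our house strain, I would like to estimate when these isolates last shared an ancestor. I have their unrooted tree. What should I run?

A rushed analysis could start your strain's history on the wrong branch. TreeTime and rtt pick roots by regressing root-to-tip distance on date, as though relatives were independent, and a wrong pick distorts branch durations. Use a program that finds the root during dating, such as LSD, treedater or BactDating. With branches measured in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` and report the root's credible interval. Expect failed diagnostics about one time in twenty or less, rather than around one in three. Support comes from idealised simulations, so test your fit with DiagnoDating.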